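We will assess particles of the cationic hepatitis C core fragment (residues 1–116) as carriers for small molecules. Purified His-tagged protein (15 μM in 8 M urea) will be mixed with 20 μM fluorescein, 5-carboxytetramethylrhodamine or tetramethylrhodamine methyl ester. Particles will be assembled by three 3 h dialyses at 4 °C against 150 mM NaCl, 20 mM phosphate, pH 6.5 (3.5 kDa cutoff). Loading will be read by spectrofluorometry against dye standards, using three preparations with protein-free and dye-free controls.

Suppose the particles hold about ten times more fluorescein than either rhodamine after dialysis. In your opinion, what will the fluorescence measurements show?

At pH 6.5, fluorescein is a mixture of monoanion and dianion, favouring association with the arginine-rich protein. Carboxytetramethylrhodamine carries less net negative charge, and the methyl ester is cationic. Three dialyses should remove most free dye, with protein-free controls revealing any remainder.

Some retained fluorescein could sit on the particle surface. However, a small ion held only electrostatically should exchange readily in 150 mM salt and be substantially lost during dialysis. Any that binds tightly enough to remain is still carried cargo, so this affects a claim about location without overturning the loading comparison.

Bound dye could also be dimmer than the standards through crowding or contact with aromatic residues. Erasing a tenfold difference would require about 90% quenching of fluorescein relative to the rhodamines. With only 1.3 dyes supplied per protein, and probably far fewer retained, partial quenching is more plausible. Standards in the same pH 6.5 buffer account for fluorescein's ordinary pH dependence.

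The measurements should therefore show clearly greater fluorescein loading, of the order of tenfold after each dye is converted using its own standard curve, with both rhodamines much nearer their controls. This supports preferential retention of fluorescein, although the exact ratio is approximate and fluorescence alone does not establish an interior location.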